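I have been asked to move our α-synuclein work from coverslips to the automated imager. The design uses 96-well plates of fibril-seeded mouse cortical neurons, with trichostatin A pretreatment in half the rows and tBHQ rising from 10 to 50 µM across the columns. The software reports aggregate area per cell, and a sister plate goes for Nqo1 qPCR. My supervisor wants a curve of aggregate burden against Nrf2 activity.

As I read across this plate, two things increase together. One is Nrf2 activity, and the other is tBHQ's own toxicity, which begins near 10 µM in neurons and includes glutathione depletion by 50 µM. Oxidative stress encourages aggregation, so I could get rising Nqo1 and a flat aggregate curve from a pathway that works. That cancellation is only a proposed mechanism, but better imaging cannot rescue an unsuitable drug.

I therefore need a pilot. I will give separate astrocyte and astrocyte-free neuronal wells 8 hours of tBHQ at 1, 10 and 50 µM, or CDDO-TFEA at 5, 50 and 250 nM. Astrocyte Srxn1 will report activation, since neurons with Nrf2 still repressed cannot. Plotting neuronal Jun against it will let me compare stress at equal activation, and I will count survivors in parallel wells at 24–48 hours.

The main plate gets an active dose with baseline Jun and no cell loss. I expect that to be nanomolar CDDO-TFEA, which should remove about half the aggregate signal after trichostatin A.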